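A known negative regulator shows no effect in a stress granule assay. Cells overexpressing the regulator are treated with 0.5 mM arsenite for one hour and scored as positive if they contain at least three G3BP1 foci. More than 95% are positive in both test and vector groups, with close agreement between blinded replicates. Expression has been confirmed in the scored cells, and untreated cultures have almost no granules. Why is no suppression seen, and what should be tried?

The assay is most likely saturated. An hour of 0.5 mM arsenite is a near-maximal stress that can overwhelm a negative regulator, and the scoring adds a second ceiling, since a cell that drops from twenty granules to four still counts as positive.

1. Reanalyse the existing images first. Measure granule number, area and the fraction of G3BP1 signal in granules per cell, and plot these against regulator expression. A reduction would show that the threshold was hiding the effect.

2. Lower the stress. Try 50, 100, 200 and 500 µM arsenite, then compare groups at a dose where roughly half the vector cells are positive. Keep cell density consistent, as the response can be steep.

3. Check the kinetics. Fix at 15, 30 and 60 minutes, and at one, two and three hours after washout, because a regulator may delay assembly or speed clearance without changing the plateau.

Include about 200 nM ISRIB at the submaximal dose to show that the assay can detect suppression. If ISRIB works but the regulator does not, check whether its tag impairs function and whether the published effect involved another stress or cell type. Knockdown is the best fallback, since the endogenous protein may already be sufficient, in which case depletion should increase granules under mild stress.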